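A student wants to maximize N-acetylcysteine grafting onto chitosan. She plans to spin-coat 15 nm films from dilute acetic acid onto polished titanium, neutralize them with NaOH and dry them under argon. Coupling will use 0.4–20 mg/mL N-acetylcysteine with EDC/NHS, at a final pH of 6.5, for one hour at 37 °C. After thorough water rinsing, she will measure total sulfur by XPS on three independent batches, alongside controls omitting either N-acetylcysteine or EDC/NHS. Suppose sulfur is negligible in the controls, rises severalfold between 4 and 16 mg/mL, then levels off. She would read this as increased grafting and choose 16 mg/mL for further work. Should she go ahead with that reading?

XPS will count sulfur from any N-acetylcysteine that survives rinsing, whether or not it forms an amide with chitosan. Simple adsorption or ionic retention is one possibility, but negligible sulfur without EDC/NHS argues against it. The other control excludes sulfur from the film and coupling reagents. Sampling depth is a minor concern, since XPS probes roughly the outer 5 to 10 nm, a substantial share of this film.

N-acetylcysteine also carries a free thiol, so it is worth asking what else that group could bind. It may join some extra molecules to existing grafts as disulfides or thioesters. However, oxidation is slow at pH 6.5, and thioesters can hydrolyse or hand their acyl group on to chitosan amines. These routes argue against equating total sulfur with an exact count of free thiols, which she does not propose to do.

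With so thin a film, the thiol can also reach the substrate. If that were gold, high concentrations could bind the metal and possibly lift the chitosan, and the sample richest in sulfur might be the most damaged. Here the substrate is titanium, which presents an oxide surface with no comparable attraction for thiols. The blank control without EDC/NHS agrees, since binding to the substrate would need no activation. Nor should higher doses dissolve more of the film through acidity, because the final pH is the same throughout.

Increased grafting is thus the best explanation for a severalfold rise across three independent batches, and the plateau shows where extra reagent stops helping. She should go ahead with her reading and choose 16 mg/mL.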